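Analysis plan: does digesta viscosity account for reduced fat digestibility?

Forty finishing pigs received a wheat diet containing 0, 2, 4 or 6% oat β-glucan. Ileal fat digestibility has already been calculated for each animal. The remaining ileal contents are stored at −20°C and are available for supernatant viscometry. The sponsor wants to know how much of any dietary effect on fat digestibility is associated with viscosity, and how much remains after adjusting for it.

The regression depends on a usable viscosity measurement. Freezing and thawing can conceal nearly all thickening by β-glucan, probably through aggregation, so simply thawed samples could wrongly suggest that viscosity explains nothing.

1. Thaw and mix the digesta, centrifuge at 12,000 × g for 10 minutes, and divide each supernatant in two.
2. Hold one half in a sealed tube at 80°C for 10 minutes, then mix and cool it. Include the 0% group, whose viscosity may double with heating alone.
3. Read both halves at 20°C and 129 s⁻¹, and report both.
4. Calculate each dose effect as its heated mean minus the heated 0% mean.
5. Regress digestibility on dose with and without log heated viscosity, and compare the dose coefficients.

We will describe this predictor as recoverable thickening capacity, because its agreement with viscosity inside the pig is unestablished. If fresh digesta becomes available, we will measure it before freezing and divide later stored readings by the fresh reading to estimate recovery. A smaller adjusted coefficient will not by itself prove causation.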